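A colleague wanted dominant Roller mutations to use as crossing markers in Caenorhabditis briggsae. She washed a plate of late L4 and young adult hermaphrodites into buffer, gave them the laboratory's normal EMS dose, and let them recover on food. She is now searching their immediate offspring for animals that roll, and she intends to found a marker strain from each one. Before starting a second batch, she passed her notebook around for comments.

Treating nearly mature worms is standard, but it can yield F1 mutants that never breed true. An ethylated guanine may be copied correctly several times before it mispairs. After late exposure, the mutation may therefore arise within the F1 embryo, reaching the tissue that makes the animal roll while missing its germline. Early exposure lets mutations become fixed as the parent's germ cells multiply.

For the second batch, she should hatch bleached eggs without food, feed the larvae, and give EMS at L2. A pilot plate will reveal the first molt as a pause in pumping and movement. She should spread the parents over many plates, single several rollers from each positive plate, and count one line per plate as independent. Clusters of mutant siblings should usually be small.

This advice rests on limited C. elegans evidence, with mosaicism inferred from failed inheritance. She can check it in her species by dividing the candidates that give rolling F2 by all fertile candidates, then comparing her batches by independent heritable lines per treated parent.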